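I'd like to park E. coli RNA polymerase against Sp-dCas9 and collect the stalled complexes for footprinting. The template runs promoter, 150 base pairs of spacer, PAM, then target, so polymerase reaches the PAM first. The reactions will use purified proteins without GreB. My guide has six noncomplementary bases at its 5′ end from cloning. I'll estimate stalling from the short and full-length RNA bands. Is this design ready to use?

Yes, use the guide you have. A six-base unpaired 5′ tail weakens a dCas9 barrier when polymerase comes in at the PAM-distal end. Yours meets the PAM-proximal end, where such a tail makes no detectable difference and an ordinary guide stops nearly every polymerase. You have no reason to remove the cloning bases or add anything else.

Load dCas9 with the guide, let it bind the template, and start a single round of transcription. Run the usual no-dCas9 lane, confirm the shortened RNA, and collect your complexes for footprinting.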